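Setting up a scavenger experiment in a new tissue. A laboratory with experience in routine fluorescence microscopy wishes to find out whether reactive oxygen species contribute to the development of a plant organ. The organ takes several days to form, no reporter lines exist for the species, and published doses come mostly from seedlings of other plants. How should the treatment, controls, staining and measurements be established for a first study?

Start with a dose pilot, then test two unrelated scavengers alongside an oxidant, confirming in the organ itself that each changes ROS. Doses from other species are only starting points.

1. Stage untreated organs to establish when they initiate and grow, and begin treatment just before the stage of interest.
2. Pilot potassium iodide at 0.01, 0.1 and 1 mM, dimethylthiourea at 0.1, 1 and 5 mM, and H2O2 at 0.1, 1 and 10 mM for the full developmental period. Choose the lowest doses that shift staining without bleaching or general stunting.
3. Renew solutions daily. Supply submerged organs through the medium, and aerial ones as droplets with about 0.01% Silwet L-77.
4. Include vehicle, KCl matched to the iodide, and a washout group to show that growth can recover. For rescue, apply peroxide after rinsing off the scavenger, since they react together.
5. Stain after one day and again during organ formation. Use DAB for peroxide (1 mg/mL, pH 3.8, 4 to 8 hours) and NBT for superoxide (0.5 to 1 mg/mL, pH 7.5, 30 to 60 minutes), both in darkness, then clear in ethanol. Both are needed because days of iodide can raise superoxide while lowering peroxide, as in Arabidopsis petals. It can fall in other tissues, so check the direction against vehicle at your dose and schedule. If both species move, the phenotype could reflect either.
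6. For cellular detail, load 10 µM H2DCFDA for 15 to 30 minutes, treating it as a general oxidation indicator. Rinse off treatments first, include unstained and peroxide-treated samples, and fix the exposure. Focus in brightfield, because excitation itself raises the signal.
7. Score organ number, size and timing blind, with about ten plants per group in three independent runs. Treat the plant or vessel as the replicate, and compare stains at matched developmental stages.

A role for ROS is supported when both scavengers lower the peroxide signal and alter development similarly in healthy plants. If staining does not move, improve delivery first, then try 1 to 10 µM diphenyleneiodonium, which inhibits NADPH oxidases but also other flavoenzymes.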